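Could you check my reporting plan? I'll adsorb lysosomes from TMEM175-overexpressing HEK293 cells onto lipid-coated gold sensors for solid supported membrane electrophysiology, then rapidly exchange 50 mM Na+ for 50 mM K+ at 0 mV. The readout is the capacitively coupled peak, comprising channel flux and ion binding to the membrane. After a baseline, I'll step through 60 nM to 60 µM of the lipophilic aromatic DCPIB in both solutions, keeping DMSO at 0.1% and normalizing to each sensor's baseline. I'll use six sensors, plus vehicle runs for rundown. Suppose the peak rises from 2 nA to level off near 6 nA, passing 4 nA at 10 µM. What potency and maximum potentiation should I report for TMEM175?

Let's split the peak into K+ flux through TMEM175 and the charge displaced when K+ replaces Na+ at the membrane surface. Your vehicle runs cover rundown, but normalizing to baseline isolates the channel's response only if that surface term is negligible or accounted for.

DCPIB is a lipophilic carboxylic acid, largely anionic near neutral pH. We should expect it to enter both the lysosomal membranes and the sensor's lipid coating, adding negative charge that draws in cations. Having it in both solutions avoids a DCPIB jump, and matched ionic strength cancels simple screening. However, Na+ and K+ bind differently, so the altered surface can give a larger exchange transient without any channel opening.

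Could that matter against a 4 nA rise? At tens of micromolar, such a compound could reach roughly percent levels in the lipid, and binding transients from 50 mM exchanges can be on the nanoampere scale. If 2 nA of the rise were background, threefold would become about twofold, and the midpoint could move too. The plateau doesn't reassure us, because membrane adsorption also saturates.

So we can report a half-maximal rise near 10 µM and a threefold maximum for the total sensor signal, but we can't yet assign either to TMEM175. Run the same series on lysosome-free sensors and on parental, or ideally knockout, lysosomes at matched loading. Subtract the matched background at each concentration, including zero, then normalize and refit. DCPIB may well activate the channel, but its potency and maximum must come from that corrected curve.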